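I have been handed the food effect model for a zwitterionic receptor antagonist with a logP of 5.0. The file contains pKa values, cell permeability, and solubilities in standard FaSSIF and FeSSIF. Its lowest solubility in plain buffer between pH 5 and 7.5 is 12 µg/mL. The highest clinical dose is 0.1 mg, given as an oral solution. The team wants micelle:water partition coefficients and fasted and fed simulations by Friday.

I should fit the standard FaSSIF and FeSSIF values and run the model as usual.

I would make matched media with oleic acid and cholesterol if fasted absorption depended on micelles dissolving the dose. Oleic acid can roughly halve a lipophilic zwitterion's fasted solubility, so standard media can then exaggerate fasted exposure and hide part of the food effect.

Here, though, 0.1 mg in 250 mL is 0.4 µg/mL, thirty times below the lowest buffer solubility. The drug arrives dissolved and stays dissolved without any micelles. Even in 50 mL I would have a sixfold margin. Halving micellar solubility would not make absorption solubility-limited.

I will get the neutral and ionized aqueous solubilities, S0 and Si, from the buffer data and pKa values. Then I will fit their coefficients, Kn and Ki, using S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), with bile salt B at 0.003 or 0.015 M and W at 55.6 M. After checking residuals, I will simulate both states and include the dose calculation in Friday's report.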